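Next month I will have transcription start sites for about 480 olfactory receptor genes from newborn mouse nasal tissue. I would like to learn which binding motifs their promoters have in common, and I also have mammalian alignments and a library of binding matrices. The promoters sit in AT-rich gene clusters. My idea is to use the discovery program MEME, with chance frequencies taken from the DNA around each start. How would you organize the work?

Most people would begin as you suggest, matching the background, or model of chance DNA, to the neighborhood. In these mouse promoters, that makes MEME miss the real, AT-rich homeodomain motif, although its sites are conserved and enriched as much as about twofold. A background of promoters from the whole genome reveals homeodomain-like motifs, so the most valuable change is to use both.

First, collect the 200 bases upstream of each start. Eliminate near-duplicates and set aside a confirmation group, because testing a motif on the sequences that produced it overstates significance.

Second, train a second-order Markov background on a few kilobases around the starts, and another background on 1-kb promoters genome-wide. Run MEME under each without changing anything else. Expect the dominant GC-rich motif in both outputs. Keep both sets of results if you also use MotifSampler, since with an intergenic background that program gains the homeodomain motif here but loses the GC-rich one.

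Third, mask the dominant motif and TATA boxes and rerun. With the local background, this restores the homeodomain motif for MotifSampler, while MEME still misses it.

Fourth, compare the outputs. Agreement, with the known motifs present, means you can keep the local background. For known motifs missing everywhere, scan with their matrices. Compare counts with the neighboring 200 bases and with 10,000 shuffles that preserve dinucleotide frequencies, and compare conservation at sites with that at other promoter bases. Correct for the number of matrices. Also plot positions, as TATA boxes in these promoters cluster tightly yet fail the neighboring-window and conservation tests.

Finally, challenge any extra AT-rich motif by repeating the genome-wide search on a few dinucleotide shuffles. If it does equally well, that search offers it no support. If it does worse on shuffles, try the same three tests on your confirmation group, though their power to weed out discovery artifacts remains unproven. Report the extra motifs that beat the shuffles and gain independent support.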